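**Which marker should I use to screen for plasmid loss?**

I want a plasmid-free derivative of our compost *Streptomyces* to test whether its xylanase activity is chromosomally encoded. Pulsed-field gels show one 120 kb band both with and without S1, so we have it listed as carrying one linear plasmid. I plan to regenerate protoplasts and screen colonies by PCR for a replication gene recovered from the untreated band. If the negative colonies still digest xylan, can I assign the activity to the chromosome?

**Best answer**

Not yet, because you may need more than one marker. Your gel shows at least one plasmid. A circle near 120 kb could remain in the untreated well and merge with your band after S1. Your PCR could miss it, so a "cured" colony might still carry a plasmid encoding the xylanase.

Settle the parent's plasmid content first. Sequence it, examine all unplaced contigs, and test possible circles by outward PCR and junction sequencing. Make a specific probe for every replicon, rule out cross-hybridization, and blot both lanes, including the wells. A signal that moves from well to band with S1, alongside another that stays in the band, reveals a second plasmid.

Check the "linear" label as well, since circles sometimes band untreated. A single cut far from the putative ends gives one full-length fragment from a circle and two shorter ones from a linear plasmid. Probe both sides to see both.

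Then screen colonies for every confirmed replicon, and rerun candidates with and without S1. Activity that persists after all the plasmids are gone supports a chromosomal gene.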